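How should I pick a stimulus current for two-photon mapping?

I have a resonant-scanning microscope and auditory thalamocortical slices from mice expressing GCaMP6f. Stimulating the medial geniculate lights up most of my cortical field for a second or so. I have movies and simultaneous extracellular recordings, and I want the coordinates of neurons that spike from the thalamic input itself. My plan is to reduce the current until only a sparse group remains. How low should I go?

Going low will probably remove the cells you want. Your widespread response looks like an UP state, a burst sustained by recurrent cortical connections. In auditory slices these often start at currents too weak for short-latency spiking, perhaps because a few excitable deep cells can ignite them. Below that threshold you get unreliable stragglers. Above it, most spikes come from the network, and even resonant scanning cannot sort them using slow calcium signals.

Change the bath so that you can keep a strong stimulus:

1. Center the objective on the site with the biggest early field response in layer 4.
2. Leave an electrode in layer 5. Sustained activity in the 0.5–3 kHz band marks an UP state.
3. In normal ACSF, increase the current until a four-pulse, 40 Hz train triggers UP states on consecutive trials. Take reference movies.
4. Perfuse phosphate-free, sulfate-free ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂.
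5. Repeat the same stimulus. The UP states must be gone and the early field potential must be preserved, which is your evidence that the input still arrives intact. If bursts survive, step down and test both baths again. The working current is often 50–100 μA, but find it for each slice.
6. Staying in high divalents, average nine or more trials without bursts. Accept cells with ΔF/F above three baseline standard deviations over about 130 ms.
7. Wash out and verify that the reference response returns.
8. Patch some accepted cells, looking for latency under 10 ms and jitter under 1 ms. End with CNQX plus APV to reveal antidromic firing.

Use cell-attached recordings to learn whether your GCaMP imaging detects single spikes in that window. The raised spike threshold in high divalents may also cost you real responders.

The ordering of the two thresholds has only limited support, so run a current series yourself. If dependable, pulse-locked spikes appear well before UP states do, ordinary ACSF may be enough.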